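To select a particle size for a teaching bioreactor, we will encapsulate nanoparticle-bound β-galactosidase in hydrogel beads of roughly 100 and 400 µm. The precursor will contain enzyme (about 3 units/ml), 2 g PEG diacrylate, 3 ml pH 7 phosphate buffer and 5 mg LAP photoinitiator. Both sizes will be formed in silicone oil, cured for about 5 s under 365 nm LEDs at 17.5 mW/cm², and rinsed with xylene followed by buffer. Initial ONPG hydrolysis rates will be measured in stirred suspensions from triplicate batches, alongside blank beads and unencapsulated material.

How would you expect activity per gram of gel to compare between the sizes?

Both sizes come from the same precursor, so they start with the same enzyme loading per gram. Could the curing light destroy that activity? Five seconds at 17.5 mW/cm² delivers only about 0.09 J/cm², at a wavelength that protein barely absorbs. Even complete absorption would warm a 400 µm layer by only about a degree, and both sizes receive the same exposure. The light and its heat will not affect the comparison.

What does differ is how far ONPG must diffuse. The gel is about 40% polymer, so a rough diffusion coefficient is 5 × 10⁻¹¹ to 10⁻¹⁰ m²/s. At full activity, 3 units/ml consumes about 0.05 mM substrate per second. Sustaining that rate throughout a bead would require a concentration drop from surface to centre of roughly 0.2 to 0.4 mM at 100 µm diameter, but roughly 3 to 7 mM at 400 µm. With ONPG at a typical few millimolar, the small beads are well supplied, while the cores of the large ones may run short. Product also escapes more slowly from the large beads, and stirring cannot speed transport inside the gel.

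I would expect the 100 µm beads to show higher activity per gram. The advantage should be modest at high ONPG concentrations and grow at low ones, while staying below the roughly fourfold limit set by surface area per gram.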